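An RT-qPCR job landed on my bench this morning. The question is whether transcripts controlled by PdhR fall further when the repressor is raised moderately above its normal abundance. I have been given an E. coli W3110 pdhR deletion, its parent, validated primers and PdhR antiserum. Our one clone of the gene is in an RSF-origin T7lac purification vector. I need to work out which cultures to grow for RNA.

W3110 lacks T7 polymerase, but rebuilding the clone for that reason could be a wasted week. High-copy T7lac plasmids can still deliver above-native amounts of a regulator, adjustable with IPTG. The precedent is slim, so I will check directly.

I will transform the deletion, try 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and immunoblot equal total protein at OD600 0.6 against the parent. Doses giving moderate excess go forward for RNA, with identically treated empty-vector cultures as my repressor-free baseline. I will reclone only if no dose gives suitable, adjustable levels.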